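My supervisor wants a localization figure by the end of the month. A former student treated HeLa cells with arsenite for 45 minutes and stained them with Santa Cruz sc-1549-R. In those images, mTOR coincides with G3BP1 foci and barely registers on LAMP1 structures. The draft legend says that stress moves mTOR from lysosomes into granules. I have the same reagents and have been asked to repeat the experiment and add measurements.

Before measuring anything, I need to ask whether this stain could have shown lysosomal mTOR at all. The Santa Cruz antibody reveals the granule pool, but lysosomes that look empty with it can still stain with Cell Signaling 7C10. An exact repeat would reproduce that blind spot, so I am ordering 7C10.

Since both come from rabbit, I will double the coverslips for untreated and stressed cells and process them side by side. Half will receive 7C10 plus LAMP1, and half sc-1549-R plus G3BP1. For each stain, I will report the ratio of signal in the marker mask to signal in local cytoplasm, without using relative brightness to apportion mTOR.

I also want a pair stained for Raptor, which can leave lysosomes even when mTOR stays. Knockdown controls for both mTOR antibodies go on the schedule too, as the case for their selectivity is qualitative and the granule signal could include cross-reaction.

If 7C10 still marks lysosomes and the controls hold, I will rewrite the legend to say that mTOR occupies both sites.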